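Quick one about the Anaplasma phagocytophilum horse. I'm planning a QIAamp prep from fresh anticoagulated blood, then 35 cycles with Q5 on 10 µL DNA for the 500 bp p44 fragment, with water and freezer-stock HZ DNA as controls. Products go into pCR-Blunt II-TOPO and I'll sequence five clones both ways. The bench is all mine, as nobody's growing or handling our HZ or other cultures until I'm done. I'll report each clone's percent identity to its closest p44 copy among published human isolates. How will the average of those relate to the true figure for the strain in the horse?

Inside the horse's neutrophils, each bacterium carries roughly a hundred p44 copies, with conserved flanks around a variable centre. Gene conversion changes the expressed copy, but a short wait in a blood tube barely alters the repertoire, and lysis then stops all activity.

During setup, this DNA could be joined by HZ DNA. Because HZ is a human isolate, contaminating clones would score near 100%. With no cultures being handled, however, the main source is the control tube, and it would have to rival abundant template from an infected horse. That is unlikely with a clean water control and the HZ DNA added last.

During cycling, an unfinished strand could anneal to another p44 copy and become a chimera, lowering its best match. Thirty-five cycles allow this, but Q5 usually completes 500 bp, and switches should favour the conserved flanks, where they change identity little. An occasional crossover within the variable centre could cost a clone several points, so check whether the halves of any low scorer match different copies.

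The average should therefore approximate the true figure for the amplified copies, with at most a modest downward bias expected. Five clones sample the repertoire coarsely, so report the individual values too, and describe them as p44 fragment identity rather than genome-wide identity.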